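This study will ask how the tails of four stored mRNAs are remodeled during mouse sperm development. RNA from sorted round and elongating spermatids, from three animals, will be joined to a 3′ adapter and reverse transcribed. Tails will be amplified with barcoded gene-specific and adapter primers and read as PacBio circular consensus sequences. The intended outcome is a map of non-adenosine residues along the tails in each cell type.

Primary measure: Tail boundaries will be verified against the genome. For each position, uridine frequency will equal the tails carrying uridine there divided by the tails at least that long.

Required confirmation: Ligation-PCR libraries can place uridine on a par with adenosine at the tail's start despite little enrichment by other methods. Consensus reading improves base calls but cannot undo selective recovery, and all three animals share one protocol. We will therefore reserve RNA before ligation for ribodepleted RNA-seq, aiming for several dozen junction reads per transcript and cell type. Presence, frequency and position of non-A residues will be compared separately, with counts shown for each method. Resequencing or refiltering amplicons will not qualify as confirmation.

Decision rule: Only concordant features will inform a remodeling model, and any proposed order of addition must be visible within single reads. Discordant features, and positions beyond the reach of the junction reads, will be labeled as potentially technical. No numerical correction will be applied, because evidence on the bias is sparse and its size on this instrument is uncertain.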